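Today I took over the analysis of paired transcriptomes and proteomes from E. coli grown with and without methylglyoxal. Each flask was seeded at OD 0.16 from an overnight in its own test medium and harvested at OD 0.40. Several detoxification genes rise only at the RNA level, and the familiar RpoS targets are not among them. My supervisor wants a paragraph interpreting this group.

The densities stand out: 0.16/0.40 means 40% inherited biomass, after just 1.3 doublings. My untreated overnight could have accumulated aldehydes and made more detoxification protein than the treated one, which may have cleared its dose. That head start would conceal induction, despite matched precultures and without involving RpoS targets.

I will request measurements of these proteins in each inoculum, plus a repeat from cultures kept exponential, to see whether protein ratios catch up. Meanwhile, my paragraph will report RNA induction without detectable protein change, give the doublings, and call carryover plausible but untested.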